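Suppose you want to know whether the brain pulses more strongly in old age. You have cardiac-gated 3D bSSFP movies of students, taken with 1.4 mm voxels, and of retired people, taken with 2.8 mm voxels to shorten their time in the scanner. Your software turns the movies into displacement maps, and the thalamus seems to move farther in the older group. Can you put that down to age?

You cannot yet. Phase-based optical flow infers movement from brightness changes, so large voxels need not average motion down. Above roughly 1.8 mm they can inflate it, even with matrix size and physical smoothing matched. Your age effect could be a voxel effect.

Acquire both groups at one resolution between 1.2 and 1.8 mm, and process them identically. The evidence for this bias is qualitative, so you cannot divide it out. To check your own protocols, scan one volunteer twice with each, and see whether the gap between protocols exceeds the gap between repeats.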